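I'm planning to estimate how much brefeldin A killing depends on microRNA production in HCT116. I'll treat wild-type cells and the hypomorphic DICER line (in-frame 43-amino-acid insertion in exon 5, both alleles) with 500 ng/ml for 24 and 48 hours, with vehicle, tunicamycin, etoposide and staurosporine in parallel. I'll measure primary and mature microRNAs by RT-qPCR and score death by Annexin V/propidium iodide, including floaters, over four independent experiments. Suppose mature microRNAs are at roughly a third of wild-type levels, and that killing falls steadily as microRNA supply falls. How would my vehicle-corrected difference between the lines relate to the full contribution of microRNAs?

The detail that matters is that this line is a hypomorph, so you're comparing a full microRNA supply with about a third of it. Any killing supported by that remaining third occurs in both lines and disappears in the subtraction.

Could the insertion affect death in some other way? It sits in DICER's own helicase domain and preserves the reading frame, and impaired processing is its expected consequence. Lower mature microRNAs without a matching fall in primary transcripts would confirm that. To reverse the interpretation, the altered protein would need a separate protective effect large enough to outweigh the contribution of the remaining microRNAs. Nothing here suggests one, and you're supposing that killing tracks supply.

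Your vehicle-corrected difference would therefore underestimate the full contribution, and I'd report it as a lower bound at each time point. If the relationship were linear, you'd be capturing roughly two-thirds of the effect. A steady decline needn't be linear, though, so I wouldn't multiply by 1.5 and call that the total.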